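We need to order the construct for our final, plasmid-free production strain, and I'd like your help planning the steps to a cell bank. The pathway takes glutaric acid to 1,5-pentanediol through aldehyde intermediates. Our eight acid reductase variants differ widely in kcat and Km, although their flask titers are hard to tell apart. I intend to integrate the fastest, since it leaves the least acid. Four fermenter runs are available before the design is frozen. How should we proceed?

Settle the allele before ordering. Your fastest enzyme could flood cells with aldehyde at fermenter flux, while a far slower one could win despite leaving more acid in flasks.

Among variants that grow normally and maintain flask titer, estimate v = kcat × S/(Km + S) across likely substrate levels S. Ferment the slowest, the best flask producer, wild type, and one bridging the widest activity gap, monitoring diol, acid and biomass. Slower is only a thinly supported possibility, so integrate whichever wins. Integration changes expression, so confirm that strain in replicated fed-batch runs before banking it.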